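In situ hybridization on a whole fish retina is supposed to map the cones that make a given pigment. I read that densities can come out low although the remaining cells label cleanly, probably because processing dislodges patches of photoreceptors.

My other reading concerns schistosome larvae, made permeable to antibodies with Proteinase K. Their nerves often lose tubulin labeling, probably through digestion, while their excretory cilia keep it. I take from both that good signal in one place cannot tell me what preparation has removed elsewhere.

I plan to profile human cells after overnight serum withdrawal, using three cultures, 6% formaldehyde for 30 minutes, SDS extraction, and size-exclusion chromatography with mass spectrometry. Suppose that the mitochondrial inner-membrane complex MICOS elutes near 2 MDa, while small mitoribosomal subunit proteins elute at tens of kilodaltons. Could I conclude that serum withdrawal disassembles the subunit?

I would be inferring a natural absence from roughly treated material, in which the least protected features disappear first. My SDS matches the hybridization and the protease. MICOS matches the surviving cones and cilia, and the ribosomal contacts match what went missing. The difference is that my proteins would still be detected, with only their association lost. I could credit serum withdrawal with the detergent's work.

So I could not draw that conclusion. Under this fixation, the small subunit ordinarily elutes as monomers, as does most of Complex I. Complexes in or facing the matrix can fail even when MICOS survives. Too few crosslinks is the probable reason, though whether access or chemistry limits them is unknown.

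I will include a known matrix complex in my formaldehyde titration blots, and run native separations of fed and starved cells. If the subunit is intact natively, but its proteins have apparent-to-monomer mass ratios near one in SDS, I will judge the effect of serum from the native data alone.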